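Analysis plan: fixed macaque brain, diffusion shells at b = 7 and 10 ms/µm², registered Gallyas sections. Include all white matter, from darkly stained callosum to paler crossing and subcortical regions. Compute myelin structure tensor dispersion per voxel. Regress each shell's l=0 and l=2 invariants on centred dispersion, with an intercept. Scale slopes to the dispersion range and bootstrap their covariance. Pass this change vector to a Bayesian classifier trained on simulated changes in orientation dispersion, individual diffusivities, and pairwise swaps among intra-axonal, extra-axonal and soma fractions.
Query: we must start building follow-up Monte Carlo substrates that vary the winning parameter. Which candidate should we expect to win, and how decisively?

The obvious candidate is orientation dispersion, since that is the regressor. But the classifier sees only the slopes, and those contain everything that varies with histological dispersion across the chosen voxels.

A pure dispersion change redistributes signal over directions. It lowers the l=2 invariant while leaving l=0, the spherical mean, unchanged in both shells. Dispersion can therefore win cleanly only if the l=0 slopes are near zero relative to their uncertainty.

Here the sample runs from dark, coherent callosum to paler crossing and subcortical tissue. Staining intensity is an imperfect guide, but I expect axonal signal fraction to fall along that same gradient. At these b values, even allowing for slower diffusion after fixation, the spherical mean is strongly weighted towards intra-axonal water. Both l=0 and l=2 should then decline. Centring and the intercept remove the baseline but leave this covariation, and scaling only changes the vector's length.

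Registration error and the two-dimensional structure tensor should mostly weaken the slopes, without creating a consistent l=0 trend. Meanwhile, bootstrapping many voxels will give a tight covariance, so even a modest l=0 slope could rule out pure dispersion. With no mixed candidate available, the classifier must favour something that moves both invariants. A diffusivity could do that, but loss of axonal fraction fits the anatomy better.

I therefore expect a fraction swap away from the intra-axonal compartment to win, most probably into the extra-axonal one. I am moderately confident it will beat dispersion, possibly with a near-certain posterior, but much less sure it will separate from the swap into soma. That posterior would not show that dispersion is unchanged. I would start building substrates that vary axonal packing, and before committing heavy computation, repeat the regression with Gallyas density as a covariate to see whether the l=0 slopes shrink and the winner changes.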